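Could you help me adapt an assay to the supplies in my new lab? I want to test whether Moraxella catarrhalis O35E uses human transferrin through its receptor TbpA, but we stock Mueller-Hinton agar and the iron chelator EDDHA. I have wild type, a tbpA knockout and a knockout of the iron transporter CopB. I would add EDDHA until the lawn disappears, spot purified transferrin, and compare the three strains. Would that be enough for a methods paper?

Choose the EDDHA concentration by where the tbpA knockout stops growing on transferrin while wild type still thrives. Losing the lawn tells you only that the medium's own iron is out of reach.

On brain heart infusion agar with a different chelator, Desferal, O35E forms no lawn at 20 µg/ml, yet its tbpA knockout grows on human transferrin as well as wild type. The two separate completely at 30–50 µg/ml. Those numbers cannot be assumed for EDDHA or Mueller-Hinton agar, but a similar gap on your plates would make TbpA seem unnecessary.

1. Find the lowest EDDHA concentration that prevents a lawn. As an exploratory series, pour 0.5, 1, 1.5, 2 and 2.5 times that amount.
2. Spread wild type and the tbpA knockout on separate plates, using 100 µl of log-phase culture at OD600 0.05. Leave out iron starvation, which costs wild-type growth in the Desferal assay.
3. Apply 5 µl of iron-loaded transferrin at 50 mg/ml, purified by size-exclusion chromatography, and a neighbouring drop of buffer.
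4. Incubate overnight at 37°C with 5% CO2.
5. Accept every concentration at which wild type on protein is the only growth. Extend the series upward if the knockout or background persists, and downward if wild type fails.
6. If the strains never separate, try a smaller protein dose or a different preparation, and hold back any statement of receptor dependence.

Then test the copB knockout at the lowest and highest accepted concentrations, on human lactoferrin as well as transferrin. In the Desferal assay, it grows weakly on transferrin at 30 µg/ml but looks just like the receptor knockout at 40–50. Weak growth where the receptor knockout fails points to an accessory role, and trouble with both proteins points to a shared function.

Publish the series, and adopt a working concentration from within the range that passes.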